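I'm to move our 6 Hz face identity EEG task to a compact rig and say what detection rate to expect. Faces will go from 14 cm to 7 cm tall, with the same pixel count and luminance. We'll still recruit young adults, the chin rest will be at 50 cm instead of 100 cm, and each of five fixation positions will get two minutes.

Halving a picture that gets only one glance gives me pause. Responses to subtle differences can dwindle as an image shrinks, possibly because the viewer can't recover its detail so fast. With faces at 3°, about six adults in seven miss significance somewhere, and I could end up blaming the participants.

But that requires a smaller image on the retina. Seven centimetres at 50 cm subtends the same 8° as 14 cm at 100 cm, and no pixels are lost. We remain above the 6.7° or so where detection plateaus.

I'll predict the usual performance, with nearly nine tests in ten significant and about two thirds of people significant at every position, and set up the rig as specified.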